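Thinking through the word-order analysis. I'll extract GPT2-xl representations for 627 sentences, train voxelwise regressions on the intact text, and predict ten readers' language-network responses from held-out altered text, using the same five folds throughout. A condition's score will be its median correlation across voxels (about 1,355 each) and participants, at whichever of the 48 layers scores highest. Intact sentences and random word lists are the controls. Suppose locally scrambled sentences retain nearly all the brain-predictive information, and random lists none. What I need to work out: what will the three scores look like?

I'll start with what differs between conditions besides the text. The responses, folds and intact training data are shared, but each condition picks its own best layer. That selection adds an upward bias which needn't cancel, since a flat, noisy layer profile gains more from taking its maximum than one with a real peak.

How much could it add? With 627 sentences, one voxel's chance correlation has a standard deviation of roughly 0.04. Taking the median over many voxels and ten readers should reduce that to roughly 0.01, allowing for correlated voxels and shared stimuli. Neighbouring layers are very similar, so the 48 amount to only a handful of independent tries. I'd estimate a gain of 0.01 to 0.02, whereas making random lists look like sentences would take something like ten times that.

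I also wonder whether different winning layers could hide a cost of scrambling. They could conceal a loss at one particular layer, but the supposition is that nearly all the predictive information survives. Selection might narrow an already small gap, or flip a near tie, without changing the overall picture.

So I expect intact sentences to score highest, locally scrambled sentences to be just below and perhaps indistinguishable, and random lists to sit far beneath both, near zero but probably slightly positive. As a rough illustration, if intact text gives 0.30, scrambling would give about 0.27 to 0.29 and random lists about 0.01 to 0.03.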